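An inactive analogue is meant to show that a drug acts specifically. CLR03 serves this purpose for the compound CLR01, but for unknown reasons it harms serum-starved fibroblasts at doses where CLR01 does not. The control signal falls, and true inhibition looks feeble beside it.

Similarly, variants of the histone-methylating enzyme EZH2 are often scored against knockout cells given empty vector. Those cells retain more methylation than cells given dead enzyme, possibly because a related enzyme steps in. Too much is subtracted, and weak variants appear inactive.

In both cases, the chosen zero has already moved in the direction being measured.

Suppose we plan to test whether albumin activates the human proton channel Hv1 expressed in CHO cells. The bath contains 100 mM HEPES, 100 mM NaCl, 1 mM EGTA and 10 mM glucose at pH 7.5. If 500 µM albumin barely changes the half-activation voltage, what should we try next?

Our zero also includes an intervention, whose effect would be silently deducted from albumin's. EGTA corresponds to the analogue or the empty vector. In HEK293T cells it shifts activation by roughly −40 mV and leaves albumin no further effect, so we might be dismissing a real activator. For CHO cells this is only a suspicion, because masking varies with cell type. And since gating probably saturates, recalculating against another zero, as one can for EZH2, would not reveal albumin's effect.

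Next, record in chelator-free bath. Compare plain bath, albumin, 1 mM EGTA and both together at matched pH. Masking should appear as a shift with either agent and little more with both. If so, continue without chelator, and separate binding from metal removal using the weakly zinc-binding H140A mutant and FRET between albumin and channel.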